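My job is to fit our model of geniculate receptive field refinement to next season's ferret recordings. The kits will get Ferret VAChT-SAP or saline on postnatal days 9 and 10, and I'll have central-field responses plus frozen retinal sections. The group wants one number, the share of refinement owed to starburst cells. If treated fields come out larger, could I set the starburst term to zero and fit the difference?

These recordings will come from a pathway that matures downstream of whatever the injection leaves alive. In young ferrets, this conjugate strips central retina of about nine tenths of its horizontal cells, hitting them as hard as starburst cells, despite selective antibody staining and survival of most ganglion cells. Zeroing one term would load all that damage onto my starburst parameter.

So I need an inventory from the frozen sections. I'll stain treated and control tissue for calbindin, count horizontal cells at the outer margin of the inner nuclear layer at matched eccentricity, and confirm the depletion with calretinin. ChAT, Brn3a, recoverin and a thickness measurement will cover the rest of the depth.

Even that won't let me divide the effect among the missing classes. For a starburst number, the first thing to try would be a separate, more selective manipulation.

I'll model the treated group as having broadly disrupted retinal input and deliver a treatment effect on refinement, with the cell counts beside it.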